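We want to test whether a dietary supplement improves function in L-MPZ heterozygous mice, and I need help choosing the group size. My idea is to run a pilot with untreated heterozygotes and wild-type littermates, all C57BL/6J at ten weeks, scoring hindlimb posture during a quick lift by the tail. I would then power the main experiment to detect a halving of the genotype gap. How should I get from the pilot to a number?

Lengthen the pilot first, or you'll probably have no gap to halve. These heterozygotes tend to stay spread early and close their legs only after minutes.

With ethical approval, film six continuous minutes, stopping for distress. Measure the angle between the hindlimbs at 1–2 and 4–5 minutes, blind, using preset landmarks and frames. Compare genotypes in each window and base your calculation on the later one. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/d)² mice per group, where SD is the late angle's standard deviation and d is half the genotype gap. Also score clasping and angle in the first 30 seconds, since the gain over brief scoring hasn't been directly established.

The delayed closure probably reflects mild motor impairment, given their neuropathy. However, mice grow immobile during long suspensions, and more passive hanging hasn't been excluded. A supplement might therefore widen the angle just by keeping them active. Motor nerve conduction and rotarod (20 rpm, three five-minute trials) can support a motor interpretation, though they won't dispose of that alternative. Include both, and size the experiment on the late angle.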